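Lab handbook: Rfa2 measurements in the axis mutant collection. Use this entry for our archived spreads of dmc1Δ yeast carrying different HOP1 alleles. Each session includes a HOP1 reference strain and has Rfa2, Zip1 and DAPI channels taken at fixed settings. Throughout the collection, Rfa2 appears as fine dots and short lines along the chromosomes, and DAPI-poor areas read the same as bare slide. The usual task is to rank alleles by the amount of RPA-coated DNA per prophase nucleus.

Use background-subtracted whole-nucleus intensity. This measure fails when large RPA clumps occupy DAPI-poor areas, as in low-Red1 strains, because clumps add signal unrelated to resection. In this collection those areas are at background and the staining follows the chromosomes. There are no clumps to exclude, and the ordinary procedure applies.

1. **Have a colleague rename the files.** Knowing the allele can influence which nuclei you choose and how you trace them.
2. **Choose intact, separate, Zip1-positive nuclei from matched times.** RPA levels change through meiosis, so a difference in stage can resemble a difference between alleles. Aim for at least 100 nuclei per strain.
3. **Work from raw, unsaturated images.** Clipped pixels understate bright nuclei, and contrast-adjusted exports may no longer be proportional to fluorescence.
4. **Draw one outline around each nucleus in the DAPI channel.** Tracing on Rfa2 would let the quantity being measured determine its own boundary.
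5. **Measure an empty patch beside the nucleus.** Background varies across a slide, so a local value is the best estimate.
6. **Calculate net signal as integrated Rfa2 minus outlined area times mean background.** Otherwise, widely spread nuclei score higher simply because they cover more pixels.
7. **Divide each culture's median by the reference median from the same session.** This allows for daily differences in staining and illumination.
8. **Rank the alleles using independent cultures as replicates.** Nuclei on one slide share their handling, and counting them as separate experiments overstates precision. Show the uncertainty beside each value.

Report the result as relative RPA signal per nucleus, and read it as a measure of RPA-coated DNA. An allele can alter this amount through break number or tract length. If the project needs to distinguish the two, follow up with break measurements and a hotspot Southern blot.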